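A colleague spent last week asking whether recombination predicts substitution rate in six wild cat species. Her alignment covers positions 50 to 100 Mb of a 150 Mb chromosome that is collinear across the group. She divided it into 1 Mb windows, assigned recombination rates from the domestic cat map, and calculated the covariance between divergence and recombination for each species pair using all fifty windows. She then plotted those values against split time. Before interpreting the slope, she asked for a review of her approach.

Her approach is sound, and she should keep all fifty windows.

Pooling windows causes trouble when they include chromosome ends that both recombine heavily and diverge quickly. Such ends can produce a positive covariance that conceals a negative one in the interior. Her alignment stops 50 Mb short of either tip, entirely within the middle half, so there are no terminal windows to remove. Trimming it would only cost precision.

She can read the slope as an estimate of 2·Cov(k, X), where k is substitution rate and X is recombination. An upward slope means faster substitution where recombination is higher, and a downward slope means slower substitution. For its interval, she should resample the same genomic blocks for every pair, since pairs spanning one ancestral node are nearly duplicates. The ordinary checks on exon density, GC content and ancestral population size should precede any claim about mechanism.

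Her conclusion will apply to this central region. Findings on the relationship differ among labs, so she should check other chromosomes before generalizing.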